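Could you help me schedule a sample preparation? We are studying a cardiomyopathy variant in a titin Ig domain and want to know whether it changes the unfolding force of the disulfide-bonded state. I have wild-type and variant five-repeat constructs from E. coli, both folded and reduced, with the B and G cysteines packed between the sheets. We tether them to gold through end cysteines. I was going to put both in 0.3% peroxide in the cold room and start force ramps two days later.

Add copper to that incubation. With the cysteines packed away, two days of cold peroxide will probably leave you measuring mostly reduced domains in both constructs.

On day one, desalt away any reducing agent or chelator. Bring each protein to 1 mM CuCl₂ and 0.3% H₂O₂, and split it between the cold room and room temperature for the night. That should oxidize most repeats, although the two proteins may need different temperatures.

On day two, chill the samples on ice and add 20 mM TCEP for 30–60 minutes. The accessible end cysteines become available for tethering again, and well-shielded bonds stay closed. Run size exclusion in 10 mM HEPES, pH 7.2, 150 mM NaCl, 1 mM EDTA. Check for aggregation and side-chain oxidation, either of which could mimic a variant effect.

On day three, pull treated and untreated samples. Divide the count of steps near 6 nm by the combined count near 6 and 26 nm, ramping high enough to unfold every repeat. Do this separately for the variant, because these conditions are lightly tested and a loosened core might admit TCEP.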